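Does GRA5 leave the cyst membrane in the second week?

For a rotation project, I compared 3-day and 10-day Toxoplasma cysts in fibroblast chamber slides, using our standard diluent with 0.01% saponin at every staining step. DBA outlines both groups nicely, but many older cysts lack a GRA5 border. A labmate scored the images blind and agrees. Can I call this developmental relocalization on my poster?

Mature cysts lose GRA5 to detergent more easily than young ones, so even your mild diluent can imitate relocalization. Before making that claim, treat freshly fixed slides with 0.01% saponin for 10 minutes, wash, and do everything else without detergent. A border that now persists points to extraction.

Expect this pulse to leave your 3-day walls DBA-negative. Identify those cysts by transmitted light plus a bradyzoite marker, and run companion slides at both ages with continuous saponin to show the wall and with 0.2% Triton X-100 as an extraction control.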